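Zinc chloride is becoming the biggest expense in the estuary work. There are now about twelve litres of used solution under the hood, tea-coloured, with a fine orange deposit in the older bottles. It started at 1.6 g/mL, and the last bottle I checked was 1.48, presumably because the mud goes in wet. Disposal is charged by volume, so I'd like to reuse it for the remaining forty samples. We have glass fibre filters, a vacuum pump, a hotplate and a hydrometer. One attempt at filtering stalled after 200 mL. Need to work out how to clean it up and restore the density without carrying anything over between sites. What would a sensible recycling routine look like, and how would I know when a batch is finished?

I should be able to reuse most of it by settling, filtering and evaporating. The orange deposit is probably iron oxyhydroxide, which, along with fine clay, would explain the stalled filter. The tea colour is probably dissolved organics and iron, and needn't be removed.

I'll trial one litre first:

1. Let it settle for several days, then siphon off the clear liquid, leaving the sludge for disposal.
2. Prefilter through roughly 2.7 µm glass fibre, using a trap flask and changing filters as soon as flow slows. If it still stalls, I'll settle it longer or centrifuge it.
3. Evaporate at 70 to 80 °C in a wide glass beaker in the hood, under a raised foil cover, wearing goggles and gloves. Going from 1.48 to 1.60 means losing roughly a fifth to a quarter of the volume, so I can expect about nine litres overall.
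4. Cool to 20 °C before reading the hydrometer, since warm solution reads low. Any white haze of basic zinc salts should clear with a few drops of hydrochloric acid.
5. Filter through 0.7 µm glass fibre, prebaked at 450 °C, into rinsed glass bottles. Doing this last also catches anything that fell in during evaporation.
6. Filter one sample's worth as a blank and analyse it normally, repeating this for every batch before it goes to another site.

A batch is ready when it reads 1.60, stays clear overnight and gives a blank comparable to fresh solution. I'll also check recovery once with known PET or PVC fragments. Filtration won't exclude dissolved additives or nanoplastics, so any work on those needs fresh solution.

I'll retire a batch if its blank stays high after refiltering, recovery drops, or it keeps staining filters enough to hinder identification. To slow the dilution, I'll centrifuge the mud or dry it at 40 °C first, and keep water rinses out of the recycling bottles.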